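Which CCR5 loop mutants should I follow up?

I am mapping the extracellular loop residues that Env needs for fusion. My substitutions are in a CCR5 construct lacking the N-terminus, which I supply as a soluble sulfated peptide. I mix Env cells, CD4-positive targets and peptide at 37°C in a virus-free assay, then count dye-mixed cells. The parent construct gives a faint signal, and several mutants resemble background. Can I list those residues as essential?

Your parent construct is already faint, so even mild defects could look absolute. Truncated CCR5 seems to need hours to engage peptide-bound Env, which probably inactivates first at 37°C. Before assigning residues, preincubate the mixed cells for two hours as warm as fusion arrest permits (near 27°C, since 18°C hampers engagement). Include 200 μM peptide from the outset, because time without it does not advance assembly. Follow with two hours at 37°C without washing. This timing is not broadly tested, so confirm that the parent improves, then rescore the mutants at matched surface expression.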